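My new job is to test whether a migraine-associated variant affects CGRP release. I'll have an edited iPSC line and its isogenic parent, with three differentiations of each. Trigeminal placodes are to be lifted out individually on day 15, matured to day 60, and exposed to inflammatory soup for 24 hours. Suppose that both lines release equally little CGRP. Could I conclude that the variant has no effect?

Differences in genetic background could mask an effect, but the isogenic pair takes care of that.

I'm less comfortable that both arms are taken out of their cellular surroundings partway through development. If those surroundings help to specify a cell type, both arms can drift to the same wrong type. They would then agree perfectly, without the function of interest ever having been tested.

Lifting out placodes leaves the flat cells behind. Those cells probably maintain peptidergic fate, by a signal nobody has identified, and placodes grown without them lose CGRP. I'd expect both lines to sit near the floor of the assay whatever the variant does. Two low values could lead me to dismiss a real effect, so I couldn't draw that conclusion.

I need neurons that keep their CGRP and release it on demand, which means replating the flat cells too. For both lines, I'll gently dissociate the full day-15 culture with Accutase and seed 200,000 total cells/cm² on Matrigel. The maturation medium will contain 2 µM forskolin, matched across every assay condition. At day 60 I'll co-stain for CGRP and a neuronal marker, and use four hours of 80 mM KCl as a positive control. I'll compare the genotypes only once the parent line shows a clear soup response, which should be around three to five times vehicle.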